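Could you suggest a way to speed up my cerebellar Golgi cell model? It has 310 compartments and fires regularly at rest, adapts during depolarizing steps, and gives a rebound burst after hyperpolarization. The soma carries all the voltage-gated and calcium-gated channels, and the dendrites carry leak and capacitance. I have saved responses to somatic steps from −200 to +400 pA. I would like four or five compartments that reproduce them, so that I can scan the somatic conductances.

Your dendrites are passive, so pacemaking, adaptation and rebound all originate in the soma. Merging branches shortens a tree, which can erase a firing mode when the dendrites have their own spike generator and need distance from the soma. Such models may need a long, thin, active coupling compartment. Yours has no second generator to keep apart, so use the ordinary collapse.

1. Leave the soma and its channels as they are.
2. Sort the branches into three successive groups. Replace each with a cylinder of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, where rᵢ and lᵢ are the branch radii and lengths.
3. Divide the original dendritic area by the new dendritic area. Multiply dendritic leak density and specific capacitance by that ratio, leaving axial resistivity alone.
4. Replay your steps and compare input resistance, charging time course, firing rate, adaptation and rebound.

The area correction matters most, because these dendrites act as an electrical load. If the responses disagree, check that scaling first. Once they agree, start your scan.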